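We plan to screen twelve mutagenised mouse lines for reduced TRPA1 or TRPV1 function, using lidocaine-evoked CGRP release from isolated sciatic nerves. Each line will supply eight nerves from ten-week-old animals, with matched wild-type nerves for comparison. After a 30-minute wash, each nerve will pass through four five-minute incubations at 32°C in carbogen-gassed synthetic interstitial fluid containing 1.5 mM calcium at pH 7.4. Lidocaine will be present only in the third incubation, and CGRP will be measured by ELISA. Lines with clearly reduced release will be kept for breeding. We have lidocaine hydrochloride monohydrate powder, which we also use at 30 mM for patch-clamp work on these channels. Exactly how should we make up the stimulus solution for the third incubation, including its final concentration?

Can I simply borrow 30 mM from the patch-clamp work? It is a sensible starting point, since a brief exposure across the nerve sheath probably delivers less to the axons than to an isolated cell.

Will it dissolve? With a pKa near 7.9, the free-base fraction at pH 7.4 is 1/(1 + 10^0.5) = 0.24. That gives 0.24 × 30 = 7.2 mM, which should stay in solution.

Could the solution itself stimulate the nerve? The hydrochloride can acidify it and adds about 2 × 30 = 60 mOsm/L. Both could affect release, but titration and removal of equimolar NaCl deal with them.

Does activating the channels in a patch mean that they drive the release? No, and this is my main doubt. At tens of millimolar, lidocaine can disturb membranes and mobilise intracellular calcium. If that releases CGRP here, wild-type responses would look excellent while real mutants were discarded. Either channel might also cover for the other, so I need to know what losing just one looks like.

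What would I make, then? I would use 30 mM lidocaine, provisionally. For 100 mL, weigh 0.030 mol/L × 0.100 L × 288.8 g/mol = 0.866 g of the monohydrate. Dissolve it in about 90 mL of fresh interstitial fluid mixture, formulated for 100 mL with 30 mM less NaCl and the usual 1.5 mM calcium. Gas with carbogen at 32°C, bring slowly to pH 7.4 with dilute NaOH while stirring, make up to volume, and keep it gassed.

I expect clear release, but am only moderately confident that it will reveal a single-channel defect. My one precaution is a wild-type pilot at 10 and 30 mM, with a TRPA1 antagonist, a TRPV1 antagonist, both, or vehicle. Keep 30 mM if each antagonist clearly reduces release and the pair nearly abolishes it. Otherwise use 10 mM if it passes that test, or change the stimulus if neither does.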